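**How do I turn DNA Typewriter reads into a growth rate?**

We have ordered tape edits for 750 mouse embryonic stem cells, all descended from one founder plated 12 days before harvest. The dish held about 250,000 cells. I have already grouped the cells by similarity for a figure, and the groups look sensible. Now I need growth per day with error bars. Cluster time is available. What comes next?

**Best answer**

Go back to the tape data and let SciPhy, in BEAST 2, search relationships and dates simultaneously. Set the origin to 12 days, and allow separate tape rates and unequal insertion probabilities. Expect a run on the order of two weeks.

You might think of saving time by locking in a UPGMA clustering and having the editing model supply only branch lengths. That can overshoot growth by a factor of two or more. The suspected cause is that false relatives share few leading edits, so their divisions get packed near the founding date.

If your allocation falls through, plain rescaling is the safer shortcut. Multiply the branches of an order-aware UPGMA tree by 12/(root height), then fit birth-death-sampling parameters to it unchanged. Those error bars won't cover uncertainty in the tree.

Either way, fit the sampling fraction and use 0.003 only in a second run, since pinning it can shift growth. Quote r = birth − death. None of this is broadly benchmarked, so test exp(12r) against 250,000 and ln(2)/r against your passaging records.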